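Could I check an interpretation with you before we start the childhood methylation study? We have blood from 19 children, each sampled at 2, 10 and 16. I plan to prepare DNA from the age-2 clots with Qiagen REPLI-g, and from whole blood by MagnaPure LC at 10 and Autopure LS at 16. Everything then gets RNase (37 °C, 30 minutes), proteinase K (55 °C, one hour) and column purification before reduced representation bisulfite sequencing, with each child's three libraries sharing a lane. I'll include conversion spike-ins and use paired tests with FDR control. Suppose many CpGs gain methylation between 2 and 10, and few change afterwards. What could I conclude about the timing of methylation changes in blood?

Each age has its own DNA preparation, so the question is whether any preparation alters methylation. MagnaPure and Autopure both isolate native DNA, and modest differences in recovery or fragment length are unlikely to produce widespread gains. RNase, proteinase K at 55 °C and column purification also leave 5-methylcytosine intact.

REPLI-g, however, is whole-genome amplification. Its phi29 polymerase copies DNA using unmethylated dCTP, and nothing restores the methyl marks. After roughly thousandfold or greater amplification, the original methylated strands are a negligible fraction. The age-2 libraries will therefore read as almost entirely unmethylated, and nearly every normally methylated CpG will appear to gain methylation by age 10. Conversion spike-ins will look fine, while shared lanes and paired tests cannot remove the artefact.

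The result would support no conclusion about change between 2 and 10, or about change being concentrated in early childhood. Only the relative stability from 10 to 16 would be interpretable, subject to power and blood cell composition. The age-2 clots should be extracted without amplification, using low-input RRBS if necessary. Imprinted regions offer a check, reading near 50% in native DNA and near zero after amplification. If only amplified material remains, that time point cannot be recovered.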